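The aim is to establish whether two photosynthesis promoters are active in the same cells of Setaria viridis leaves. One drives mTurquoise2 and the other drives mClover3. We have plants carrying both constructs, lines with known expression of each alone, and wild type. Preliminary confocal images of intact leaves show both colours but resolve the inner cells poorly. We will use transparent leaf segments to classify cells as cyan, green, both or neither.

Classification will wait until each reporter passes a retention check. One brief fixation followed by ClearSee could erase one colour selectively, turning double positives into single positives.

Our starting conditions come from rice, are qualitative and may not transfer. There, mTurquoise2, like mKOκ and tdTomato, needs only 1.5 hours of fixation. However, mClover3 needs scraping plus three hours, and mNeonGreen remains inadequate after scraping or overnight fixation.

Wet leaves from each single-reporter line will receive two or three adaxial razor strokes. Pieces 5 mm long will spend three hours in fresh 4% formaldehyde and 0.1% Silwet L-77 under vacuum at room temperature, with five opening vacuum cycles and another every 15 minutes. After two buffer rinses, they will remain in regularly renewed ClearSee until transparent.

For each colour, we will image live scraped, newly fixed and cleared pieces from one leaf, holding depth and settings constant and checking for razor damage. Wild type will define background only. If shallow cells dim in either channel, we will revise the preparation or classify live tissue.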